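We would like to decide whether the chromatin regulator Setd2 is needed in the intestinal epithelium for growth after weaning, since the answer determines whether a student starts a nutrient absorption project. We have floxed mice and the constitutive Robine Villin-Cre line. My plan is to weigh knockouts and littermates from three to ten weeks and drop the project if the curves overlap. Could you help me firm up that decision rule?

Make complete deletion a condition of dropping the project. With Lsd1, your driver can spare patches of mouse gut epithelium and yield apparently healthy animals, whereas full deletion with Villin-Cre JAX 021504 produces poor weight gain and, in most mice, diarrhea. Overlapping curves from a patchy knockout would show only that partial loss is tolerated.

Bring in a second driver by stock number, with JAX 021504 as a candidate. For each cross, stain small intestine and colon for SETD2 against Cre-negative littermates and look for crypts that retain it, which a deletion PCR cannot reveal. Since laboratories differ in their results, raise small cohorts from your line and a fully deleting one concurrently, each with littermate controls. Record weight and stool from week 2 through week 12. A deficit with just one tells you the choice matters.

Will this necessarily uncover a growth defect? No, because masking is not established beyond Lsd1, and the new stock may delete your allele less efficiently. What staining reliably gives you is knowledge of whether you tested complete loss. Decide the student's project from the growth of mice that pass that check.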